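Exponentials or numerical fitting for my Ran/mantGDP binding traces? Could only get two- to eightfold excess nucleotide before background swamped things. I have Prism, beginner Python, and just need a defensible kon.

Use numerical fitting. At twofold excess, free nucleotide falls by up to half during the reaction, so exponentials can bias kon.

Prism is enough. Enter reversible one-step binding as a differential equation, with the rate of complex formation equal to kon times free Ran times free nucleotide, minus koff times complex. Fit all traces globally, sharing kon, fixing the post-mixing concentrations and allowing each trace its own offset and fluorescence scale. Nucleotide release from Ran is so slow with magnesium and no exchange factor that you can fix koff at zero. That also lets you use the integrated second-order equation, which is easier to enter and equally valid. Python only becomes worthwhile for a multistep model.

As a cross-check, fit exponentials to the five- to eightfold traces. Each observed rate divided by nucleotide concentration should come within roughly 10 to 20% of the global kon. Systematic residuals in the global fit suggest incorrect concentrations or two-step binding. Nucleotide-free Ran loses activity readily, so try fitting a shared active fraction first. If an extra slow rise remains, some protein may be converting slowly from a non-binding state. That is uncertain for Ran, so check that the slow rate barely changes with nucleotide concentration before adding this step to the model.

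Report kon with its spread across independent experiments, and show the residuals. If you collect more data, exciting tryptophan near 290 nm and detecting mant emission by FRET should reduce the free nucleotide background.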